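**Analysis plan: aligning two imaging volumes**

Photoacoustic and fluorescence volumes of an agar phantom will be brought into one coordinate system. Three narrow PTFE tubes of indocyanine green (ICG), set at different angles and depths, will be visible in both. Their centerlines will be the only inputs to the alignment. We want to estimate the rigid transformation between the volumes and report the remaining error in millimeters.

ICG in narrow PTFE has a ring-shaped photoacoustic cross-section, and its bands are more similar in height and around 20 nm redder than in a cuvette. That matters when the tube supplies a reference spectrum. Here it supplies only a centerline, which neither a concentric ring nor a spectral shift moves.

We will therefore use the markers as they are. We will locate each tube's center in successive slices of both volumes, fit the centerlines, and find the rotation and translation that minimize their separation. We will apply that transformation and report the root-mean-square residual distance.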